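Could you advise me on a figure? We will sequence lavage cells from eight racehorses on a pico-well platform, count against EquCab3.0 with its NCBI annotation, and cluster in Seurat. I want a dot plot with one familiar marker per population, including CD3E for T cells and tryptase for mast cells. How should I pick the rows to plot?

Going from a protein you know to a row in a matrix means relying on whoever named the rows. Where curation is patchy, a row may bear a perfectly valid name that belongs to something else, and no software will complain. Horse tryptase seems to be such a case, with its counts filed under RET. Asking for TPSAB1 or TPSB2 could therefore leave one of your strongest markers off the figure.

Work from the cells towards the name. Find the cluster expressing MS4A2, FCER1A and GATA2, sort its markers by fold change, and look for any that make little biological sense, RET first. Since releases differ, translate that entry from your own reference. Tryptase should be about 275 residues long, align closely with human tryptases and retain their catalytic triad. If it does, plot the RET row and caption it "tryptase (annotated as RET)".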